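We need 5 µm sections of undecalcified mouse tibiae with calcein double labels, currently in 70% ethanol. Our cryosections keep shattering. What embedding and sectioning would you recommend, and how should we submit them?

I'd embed them in methyl methacrylate (MMA) and have a bone histology core cut them on a heavy-duty microtome with a tungsten carbide knife. MMA supports mineralized bone well and preserves calcein, and 70% ethanol is the right starting point.

Processing usually means graded ethanols to 100%, xylene, several days to a week of cold MMA infiltration, then slow polymerization. Request low-temperature embedding if you also want TRAP staining. Ask for 5 µm frontal sections of the proximal tibia at matched depths, some left unstained for calcein and adjacent ones stained with von Kossa or Goldner's trichrome. Midshaft cortical measurements are easier on ground cross-sections of about 50 to 100 µm.

Remove the muscle without scraping the periosteum, and cut off the distal end to help infiltration. Send each bone in a leakproof tube of 70% ethanol, protected from light, with a pencil label inside. Include the fixation history, injection dates, region of interest and a prominent "do not decalcify" note, since decalcification removes the labels. Allow several weeks, and have them check one bone first.

If you need faster results or sensitive immunostaining, rehydrate, cryoprotect in 30% sucrose and use Kawamoto's adhesive film with a tungsten carbide blade, which holds frozen sections together.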